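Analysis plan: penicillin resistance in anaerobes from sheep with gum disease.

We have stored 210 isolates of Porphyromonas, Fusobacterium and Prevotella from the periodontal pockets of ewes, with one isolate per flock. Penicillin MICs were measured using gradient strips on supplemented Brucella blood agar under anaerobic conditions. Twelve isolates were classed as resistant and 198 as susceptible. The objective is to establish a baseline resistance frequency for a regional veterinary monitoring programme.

The baseline will rest on agar dilution, with most effort spent on isolates that appeared susceptible. In fastidious anaerobes, strips tend to give penicillin MICs that are too low, and something like half of the resistance can go undetected. A confidence interval around 12/210 would describe sampling error while leaving this bias untouched.

1. Selection. We will retest all 198 susceptible isolates if resources permit, and otherwise a computer-drawn random sample. The 12 resistant isolates will also be retested, but they cannot tell us what the strips missed.

2. Reference testing. Brucella agar containing 5% sheep blood, hemin and vitamin K will be prepared with twofold penicillin dilutions spanning the breakpoint. Each spot will carry about 100,000 colony-forming units, and each run will include reference strains. Plates will be read after 48 hours of anaerobic incubation, extended only if drug-free controls grow poorly. One breakpoint will serve for both methods.

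3. Agreement. The targets are at least 90% of MICs within one doubling dilution and at least 90% matching categories. Discrepancies that merely straddle the breakpoint will be identified.

4. Very major errors. False-susceptible results will be divided by reference-resistant isolates, with a target of at most 3%. Using the whole collection as the denominator would disguise poor detection. If we sample, counts in steps 3 and 4 will be weighted back to the full collection.

5. Primary estimate. We will report the agar dilution rate. With sampling, this is p + (1 − p)q, where p is the fraction of all 210 that were strip-resistant and confirmed, and q is the fraction of retested strip-susceptible isolates found resistant.

Evidence on the size of the bias is limited, and it may vary by genus. We will therefore tabulate our paired results by genus and apply no borrowed correction factor. If agar dilution proves unavailable, we will cross-check with nitrocefin, recognising that a negative beta-lactamase test cannot exclude resistance. The strip count, percentage and interval will then be labelled unconfirmed, with a statement that the true frequency may be substantially higher.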